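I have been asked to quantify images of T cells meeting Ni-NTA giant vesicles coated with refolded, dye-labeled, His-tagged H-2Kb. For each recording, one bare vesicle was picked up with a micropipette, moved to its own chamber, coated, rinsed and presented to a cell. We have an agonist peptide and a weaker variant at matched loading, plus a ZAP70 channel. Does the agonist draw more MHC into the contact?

Could the patches have formed without a cell? Class I preparations like this can bind themselves and collect where two coated vesicles touch. But each of these vesicles was alone from coating onward, so it never had such a partner, and I can use the ordinary analysis.

I will subtract background, divide the mean MHC intensity at the cell contact by that vesicle's free-membrane intensity, and compare the peptides across preparations. Higher enrichment with the agonist, accompanied by stronger ZAP70 recruitment, will support peptide-dependent recognition.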